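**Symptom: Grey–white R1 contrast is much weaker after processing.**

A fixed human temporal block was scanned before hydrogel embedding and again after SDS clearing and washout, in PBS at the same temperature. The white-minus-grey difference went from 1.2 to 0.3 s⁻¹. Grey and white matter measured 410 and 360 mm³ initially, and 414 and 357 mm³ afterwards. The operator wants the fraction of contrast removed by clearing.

**Check:** This comparison misleads when cleared tissue has swollen, diluting what remains. Such blocks need another scan after shrinking in 47.5% 2,2′-thiodiethanol. Here, both tissue volumes are within about 1% of baseline, so dilution cannot explain the drop, and changing the medium would only introduce solvent effects.

**Action:** Use the existing PBS scans directly. The fraction lost is 1 − 0.3/1.2, or 75%. Report it as contrast removed by clearing. As usual, check adjacent tissue for residual lipid and iron loss before assigning that figure to a particular constituent.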